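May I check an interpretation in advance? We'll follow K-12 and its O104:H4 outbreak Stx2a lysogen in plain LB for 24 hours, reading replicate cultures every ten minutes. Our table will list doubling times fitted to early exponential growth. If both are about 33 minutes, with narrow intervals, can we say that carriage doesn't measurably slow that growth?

One strain holds a dormant element capable of killing it, and in such cultures cell loss can pass for weak growth. Indeed, this lysogen can drop to about 10-30% of its parent's final OD in LB, probably through spontaneous induction.

To mislead you, though, that loss must fall within the readings you use. It begins in early stationary phase, after your fitting window has closed, so even a deep crash cannot change your slopes. Fit log OD against time as usual, give the intervals, and state that the prophage has no detectable effect on exponential doubling time in LB.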